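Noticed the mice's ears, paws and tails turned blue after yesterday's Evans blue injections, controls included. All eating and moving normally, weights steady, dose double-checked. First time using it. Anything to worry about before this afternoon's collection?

No, that's expected, and you can go ahead this afternoon. Evans blue binds to albumin and circulates throughout the body, so it shows wherever the skin is thin or has little fur, in controls as much as in treated mice. The colour can last for days. With normal eating, movement and weights, it simply tells you that the dye reached the circulation.

Before you start, note any mouse that is much paler than the rest or has a dark patch confined to the injection site. It may have had an incomplete dose, which could make its tissue read falsely low. Saving a little plasma from each animal lets you check that later. Collect in the order you injected, so the intervals stay similar.

If you're measuring vascular leakage by dye extraction, perfuse with PBS until the outflow runs clear, using the same volume and rate for each mouse, because dye left in the vessels adds to your reading. Then blot and weigh the tissues. If you're looking for damaged muscle fibres, freeze the tissue in OCT in chilled isopentane and look for red fluorescence in cryosections.

Expect some blue internally in the controls too, particularly in the liver and kidneys. Rinse your instruments between samples, as the dye transfers easily.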